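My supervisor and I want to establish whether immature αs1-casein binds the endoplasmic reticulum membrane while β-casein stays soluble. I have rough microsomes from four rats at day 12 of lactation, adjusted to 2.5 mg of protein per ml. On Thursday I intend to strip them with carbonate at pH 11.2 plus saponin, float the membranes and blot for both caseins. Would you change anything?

Yes, swap the carbonate for a micelle-dissociating buffer. Carbonate leaves luminal β-casein that can float and blur your distinction, even with saponin, DTT and 1 M KCl.

Mix 40 µl of microsomes with 210 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, including protease inhibitors. Allow 30 minutes at 4°C before pelleting, washing and floating. Of your two caseins, only αs1-casein should persist. Since the supporting evidence is qualitative, verify that protein disulfide isomerase leaves while calnexin floats.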